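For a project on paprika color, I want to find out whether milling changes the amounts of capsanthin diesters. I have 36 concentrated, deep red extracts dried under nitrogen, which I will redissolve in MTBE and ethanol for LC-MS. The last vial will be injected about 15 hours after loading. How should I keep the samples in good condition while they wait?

Most analysts would chill the tray, but cold can drive very apolar carotenoid esters out of solution, even with MTBE present, making late samples read far too low. Hold yours at 20 °C and suppress oxidation with 0.1–0.2% butylated hydroxytoluene.

This advice is extrapolated from zeaxanthin dipalmitate, so verify it for paprika. Inject the most concentrated extract hourly for 15 hours and regress area on time. Hourly percentage drift equals 100 × slope / intercept. If areas fall but recover after warming and mixing, dilute or add MTBE, then retest before comparing milling treatments.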